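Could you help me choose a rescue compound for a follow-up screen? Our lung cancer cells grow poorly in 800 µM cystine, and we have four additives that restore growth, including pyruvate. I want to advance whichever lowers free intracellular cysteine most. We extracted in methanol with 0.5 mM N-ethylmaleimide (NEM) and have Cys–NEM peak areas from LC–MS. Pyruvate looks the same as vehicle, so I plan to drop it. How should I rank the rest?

Extract fresh wells in 80% methanol without NEM before dropping anything. Pyruvate binds cysteine reversibly, and even mild NEM pulls it back out, so your peaks count free plus bound cysteine and could hide your best candidate.

Measure 1DC and 3GC, the irreversible conjugates that cysteine forms with triose phosphates in living cells (both [M+H]⁺ 194.0482). Normalise to cell volume and labelled standards, then rank all four additives by the decrease from vehicle. These surrogates have been tested in few cell lines, so check that they track cystine supply and that each additive leaves triose phosphates unchanged.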